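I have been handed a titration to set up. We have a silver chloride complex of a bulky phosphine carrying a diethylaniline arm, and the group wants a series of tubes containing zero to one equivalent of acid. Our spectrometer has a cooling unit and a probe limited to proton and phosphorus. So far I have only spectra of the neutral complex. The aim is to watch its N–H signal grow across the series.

Most people would reach for triflic acid, since its anion stays out of the way. But silver is labile, and AgCl can precipitate even in the cold, leaving the proton on phosphorus. I would be titrating my way to a phosphonium salt. HBF₄ probably shares the risk, though that is untested.

So I need HCl, whose chloride apparently holds silver on the phosphine as a soluble dichloroargentate. I will record CD₂Cl₂ references at −70 °C, dose the tubes in dry ice with up to 0.25 µL of 4 M HCl in dioxane per µmol, and transfer them cold. Conversion may be incomplete.

Can I verify binding without a silver channel? Yes, I can look for a ³¹P doublet with reduced splitting that survives proton decoupling, since phosphonium would collapse to a singlet. If I get only a hump, I will try −60 °C and then −50 °C, stopping there to avoid decomposition.

This chemistry rests on one ligand, so I should establish the temperature window on one tube before preparing the rest.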